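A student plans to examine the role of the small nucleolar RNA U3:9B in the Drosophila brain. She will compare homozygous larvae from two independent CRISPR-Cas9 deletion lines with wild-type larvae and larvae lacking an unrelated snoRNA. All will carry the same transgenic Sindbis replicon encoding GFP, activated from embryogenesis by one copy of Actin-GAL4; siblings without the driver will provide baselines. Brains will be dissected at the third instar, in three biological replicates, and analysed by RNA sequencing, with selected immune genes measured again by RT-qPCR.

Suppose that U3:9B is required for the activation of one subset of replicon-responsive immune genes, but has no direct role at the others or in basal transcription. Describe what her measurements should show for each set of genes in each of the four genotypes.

Consider what a brain cell experiences in these larvae. GAL4 starts replicon transcription in the embryo, the RNA amplifies itself, and the cell faces viral RNA continuously for days. The stimulus is still present at dissection, so she is measuring a sustained response. Prompt dissection and lysis should add little, and the driverless siblings undergo the same handling.

The main question is whether cells of each genotype face the same amount of replicon. A weaker stimulus in the deletions could resemble poor responsiveness. However, all carry the same transgene and one copy of the driver, and a background effect would have to reduce expression substantially in both independent deletions while sparing both controls. It would also tend to weaken the response broadly, rather than remove one subset. That is unlikely, and she can check it directly from replicon reads in her sequencing data.

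The opposite shift is more plausible. If the dependent genes help restrain the replicon, its RNA could accumulate in the deletions and drive the other genes harder. Your premise doesn't establish that they do, and RNA interference, a major antiviral defence in flies, should remain available. Even a higher load would not restore genes that require U3:9B.

She should therefore see similar baselines for both gene sets in driverless larvae of all four genotypes. With the driver, wild-type larvae and those lacking the unrelated snoRNA should induce both sets to similar levels. Both U3:9B deletion lines should show little or no induction of the dependent subset, while still inducing the other genes about normally, or somewhat more if replicon RNA has risen. Sequencing should thus show a genotype-by-driver interaction concentrated in the dependent subset, and RT-qPCR should reproduce that pattern.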